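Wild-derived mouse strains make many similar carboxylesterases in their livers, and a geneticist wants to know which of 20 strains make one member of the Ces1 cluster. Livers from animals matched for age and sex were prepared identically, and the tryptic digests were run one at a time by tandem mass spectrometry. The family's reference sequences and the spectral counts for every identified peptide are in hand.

Judge each liver jointly by how much of the target's distinguishable sequence appears and how strongly it appears. The reason is that digesting a real protein releases peptides from end to end, while background supplies scattered traces. Those traces, possibly carryover or misassigned spectra, can include several unique peptides. Hence two peptides need not mean presence, and a true negative need not show zero.

The calculation follows from this. Shared peptides could come from any relative, so keep only those exclusive to the target and map them onto its mature sequence. Some stretches are never detected, so let S be the number of residues these peptides cover in at least one liver. If a given liver's exclusive peptides cover R residues, its coverage is 100 × R / S.

Peptides differ in detectability, so compare the same ones throughout. Choose n non-overlapping exclusive peptides spanning the region, inspect each across livers, and calculate abundance as their summed counts divided by n.

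Plotting coverage against abundance should then separate two groups. Because background varies between laboratories, put cutoffs in your own gap, ideally guided by a known negative. Nearly complete, consistently strong signal is present, and partial trace signal is absent. Other points stay unresolved, including strong partial profiles, which could represent divergent alleles, truncations or fusions.

A poor run also lowers both quantities, so repeat the calculation for an abundant carboxylesterase expected in every strain and check that it holds steady.

The argument needs clear positives and well-spread exclusive peptides, and a continuum supports only reporting abundance. It fails in mixed tandem mass tag batches, where interference can give negatives almost full coverage. Those need intensity comparisons against known negatives within the batch and independent confirmation.

Finally, very low expression resembles gene loss, and error rates are unknown, so check representative strains by genomic or full-length transcript sequencing.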